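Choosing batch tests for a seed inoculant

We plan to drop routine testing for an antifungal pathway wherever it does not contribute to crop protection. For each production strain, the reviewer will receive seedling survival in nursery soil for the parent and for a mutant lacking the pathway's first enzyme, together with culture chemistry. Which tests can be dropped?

1. Treat equal survival as inconclusive, because the remaining enzymes might convert an intermediate from soil. Such conversion occurs on supplemented agar in one GacA-deficient Pseudomonas strain, but ours need checking.
2. Feed the intermediate in culture, with solvent and intermediate-only controls, measuring product and inhibition. A mutant that resumes production cannot exclude the antifungal.
3. Above all, compare both strains with a same-background, in-frame late-step deletion in nursery soil, because that blocks conversion too.
4. Keep the batch test unless neither deletion weakens protection.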